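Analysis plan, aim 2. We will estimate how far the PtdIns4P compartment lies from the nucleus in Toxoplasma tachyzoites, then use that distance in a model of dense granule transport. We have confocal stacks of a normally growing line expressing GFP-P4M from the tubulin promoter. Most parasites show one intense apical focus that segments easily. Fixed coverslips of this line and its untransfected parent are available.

The usual analysis would take the brightest focus as the Golgi, but abundant, tight-binding P4M can create that focus, a cluster of undersized vesicles holding granule cargo, even while growth stays normal. The model would then inherit the position of an induced structure. We will therefore stain both lines for the granule protein GRA3 and score granules as dispersed, clustered or absent in that channel alone. We will bin cells by total GFP and measure distances only in bins matching the parent. If none qualifies, we will switch to the weaker binder GOLPH3 and repeat the check.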